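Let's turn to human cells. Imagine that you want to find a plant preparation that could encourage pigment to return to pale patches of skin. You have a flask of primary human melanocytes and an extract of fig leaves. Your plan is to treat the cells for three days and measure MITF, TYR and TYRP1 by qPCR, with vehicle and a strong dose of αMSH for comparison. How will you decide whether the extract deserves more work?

Most people would add the extract, make sure the positive control responds, and discard the extract if the genes don't move. But that control only tells you the cells respond to a strong stimulus. In mouse melanoma cells grown alone, a melanogenic extract can leave all three transcripts flat, yet raise them when keratinocytes or a little αMSH are present. Nobody has established whether human melanocytes do this, so check before you discard anything.

Set up five conditions. You need vehicle, low αMSH, extract near its non-toxic limit, low αMSH together with that extract, and your strong αMSH control. The low dose must do nothing alone. Start from the amounts used for mouse cells, 0.2 nM for low and 20 nM for strong, and keep the base medium identical throughout.

Harvest at 72 hours. Subtract the β-actin Ct from each target Ct, subtract the same quantity for the comparison group, and you have ΔΔCt. Fold change is 2^(−ΔΔCt). Compare the single treatments with vehicle, but compare the combination with low αMSH alone. That second comparison is the one that could rescue your extract.

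Now read the results in order. If the strong control fails to lift MITF and TYR, repair the assay. If the low dose acts alone, reduce it and repeat. If the extract acts alone, carry on without hormone. If it acts only in combination, keep the low dose in your experiments. We call that priming, and you would report the extract as "active with priming".

If neither works, try growing the melanocytes with keratinocytes and treating without αMSH. Both cell types would be human, so separate out the melanocytes before qPCR to keep keratinocyte RNA from swamping your reference gene.

Should the extract raise the transcripts in any of these settings, keep it, record the conditions it needed, and measure melanin to confirm.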